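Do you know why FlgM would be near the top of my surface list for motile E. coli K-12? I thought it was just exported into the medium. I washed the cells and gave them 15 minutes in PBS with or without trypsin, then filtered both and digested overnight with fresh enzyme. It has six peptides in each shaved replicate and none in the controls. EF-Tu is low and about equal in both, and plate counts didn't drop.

You're right that FlgM is exported, and your result doesn't mean it is a surface protein. Washed cells held briefly in PBS can yield almost no detectable exported protein unless trypsin is present, even when the control is digested overnight, so subtracting the control doesn't remove secreted proteins. This happens with FlgM in Salmonella, and I'd expect the same from the similar export machinery of motile E. coli. Your EF-Tu and plate counts argue against lysis.

The cause isn't settled, and there are three possibilities:

- Trypsin may increase export during the incubation, perhaps by damaging flagella.
- FlgM may be secreted in both tubes but lost from the control. The intact protein could stick to the filter, plastic or cells while its peptides pass through. Low-binding tubes and filters would reduce this.
- Trypsin may free FlgM that stays stuck to cells or flagella through your washes. It is small and largely disordered, so it would yield peptides readily.

I'd list it as a secreted protein with protease-dependent recovery, and sort your other hits into surface-anchored, secreted and cytoplasmic before ranking them. Also look for FliC, FliD, FlgK and FlgL. Expect flagellin alongside FlgM, and if the others rise too, you may be sampling flagellar material generally.

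If the cause matters, split one washed culture and run these alongside your usual pair, ideally in triplicate:

- Incubate without trypsin, pellet the cells, and digest the supernatant before filtering. If FlgM appears, you were losing it on the filter. This is the quickest check. Spiking intact FlgM into a control before cell removal measures handling losses overall.
- Use inactivated trypsin to test whether cleavage is required, and immunoblot pellets and supernatants to follow release.
- Wash with PBS containing an extra 0.5 M NaCl, return to PBS, and shave. Desalt and digest the wash too. FlgM moving from the shave into the wash supports adsorption.
- Shave for 2, 5 and 15 minutes. An early plateau suggests an existing pool, while a steady rise fits continuing export.

Pellet gently, around 3,000 g, and avoid vortexing, since broken flagella complicate the comparison.

If it remains unclear, shave a flgE mutant, which retains FlgM inside, with and without exposure to filtered wild-type spent medium. Signal only after exposure would show that external FlgM binds to cells.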